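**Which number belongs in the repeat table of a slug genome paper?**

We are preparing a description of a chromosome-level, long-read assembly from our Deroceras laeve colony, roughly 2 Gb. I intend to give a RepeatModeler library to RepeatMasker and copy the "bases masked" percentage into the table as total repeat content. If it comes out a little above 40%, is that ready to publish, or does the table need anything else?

**Best answer**

Copying "bases masked" is the standard approach, but in this assembly it leaves out most of the tandem repeat sequence. For D. laeve, RepeatModeler plus RepeatMasker gives a few percent simple repeats and next to no satellites. Expect a dedicated Tandem Repeats Finder (TRF) run to add over a quarter of the assembly, meaning more than 25 percentage points. Make that run part of the job.

1. Finish the library and RepeatMasker annotation as planned, keeping the coordinates of every hit.

2. Prepare the TRF input. One workable way is to copy the assembly and hardmask its interspersed repeats with Ns, which keeps them from being counted again.

3. Run standalone TRF on the copy. It requires no library. Save all the settings, particularly the maximum period, since that caps the unit length it can report.

4. Merge overlapping TRF hits. The same array can be listed at several periods, so summing raw hit lengths inflates the answer.

5. Pool those intervals with RepeatMasker's and merge again. Divide the length of this union by the assembly length to get total repeat content.

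6. Calculate the coverage of RepeatMasker alone, with its simple and low-complexity hits included, and subtract it from the union. This shows how much of your total rests on the tandem search.

Permissive calls might account for part of the increase, which is a good reason to describe your settings and counting in the methods. Use your own measured increase, since the rough size I gave is not a correction to add on.

Put the union in your table as the total, and give the bases added by TRF a row of their own.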